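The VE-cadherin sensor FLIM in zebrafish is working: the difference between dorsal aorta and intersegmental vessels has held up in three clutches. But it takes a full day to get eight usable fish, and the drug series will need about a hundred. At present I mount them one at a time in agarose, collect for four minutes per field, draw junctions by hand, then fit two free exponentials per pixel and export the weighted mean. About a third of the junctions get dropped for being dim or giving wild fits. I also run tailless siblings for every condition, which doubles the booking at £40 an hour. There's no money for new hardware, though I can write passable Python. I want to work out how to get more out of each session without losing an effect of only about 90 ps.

Your biggest gain is to stop fitting pixels, which wastes photons on free parameters.

1. Fit two exponentials to the whole field, including the instrument response. Then sum each junction's photons and refit by Poisson maximum likelihood with the fast lifetime fixed, which should rescue many dim junctions. Average only the slow lifetime per fish, since the fast component is probably autofluorescence (check unlabelled siblings). A background-corrected phasor or mean arrival time also works.
2. Truncate or thin existing data to mimic 30, 60 and 120 seconds. Choose the shortest that preserves the 90 ps difference without much extra scatter between fish.
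3. Mount 10 to 12 fish per dish in a moulded agarose array before your booking, save stage positions and stagger dosing.
4. Automate masks offline with a ridge filter, checked against your drawings.
5. Run tailless only with vehicle and each drug's top dose, expanding if it shifts.

Keep vehicle siblings in every session, and recalculate sample size, since you may need fewer than a hundred.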